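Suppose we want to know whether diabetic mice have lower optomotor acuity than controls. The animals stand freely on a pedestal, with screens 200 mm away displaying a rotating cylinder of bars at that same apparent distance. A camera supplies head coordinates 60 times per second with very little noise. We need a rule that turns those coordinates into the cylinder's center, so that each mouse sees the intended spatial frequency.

The cylinder moves only after the head has moved, so each correction is itself a visual stimulus. A bar of width w at distance D subtends about w/D. If recentering brings its wall closer at speed v, the bar expands at a fractional rate v/D.

Correcting a head displacement d over time T gives v = d/T, and hence an expansion rate of d/(DT). For 8 mm corrected in one frame, this is 240% per second. Rapid expansion resembles looming and can make the mouse jerk, which supplies a new displacement and repeats the cycle. Tracker noise appears nowhere in this argument, so smoothing only enough to remove it falls short.

The term we control is T. Choosing c[t] = (p[t] + ... + p[t−39])/40, for center c and head position p, spreads the correction over about 0.7 seconds. Expansion becomes fortyfold slower, while the temporary spatial frequency error is at most about d/D, or 4%. Rotation and scored head angles stay unfiltered.

Geometry cannot tell us what mice tolerate, and the behavioral evidence is only qualitative. Log head and center in live animals, increase T until shifts no longer set off repeated jerks, and keep it equal across groups.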